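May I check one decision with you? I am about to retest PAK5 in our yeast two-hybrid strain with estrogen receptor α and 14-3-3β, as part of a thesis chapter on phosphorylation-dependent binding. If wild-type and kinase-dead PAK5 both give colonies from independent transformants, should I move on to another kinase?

Keep PAK5. Its dead mutant supports yeast growth, probably by bridging the partners, yet in HEK293 cells overexpressed PAK5 needs its activity to increase receptor phosphorylation and pull-down by 14-3-3β. Colonies cannot reveal that.

One workable check is to express the receptor in mammalian cells with active PAK5, dead PAK5 at the same level, or neither. Compare phosphoprotein stain relative to total protein stain on the immunoprecipitated receptor, and separately compare its capture by immobilized recombinant 14-3-3β. Call your hit undetermined in the draft, and let that comparison classify it.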